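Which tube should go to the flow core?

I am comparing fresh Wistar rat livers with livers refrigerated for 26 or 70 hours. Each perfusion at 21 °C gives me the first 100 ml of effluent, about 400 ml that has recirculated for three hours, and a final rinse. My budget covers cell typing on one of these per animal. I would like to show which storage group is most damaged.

Best answer: Send the recirculated perfusate, mixed and drawn before the rinse, and process it within an hour. Compare groups on 100 × intact hepatocytes / all nucleated cells, expecting higher shares with worse damage.

The first effluent is tempting, but it can put your stored groups in reverse order, because intact hepatocytes emerge late from the worst livers. Three hours of accumulation catches them. The final rinse tends to preserve the order but separates groups less. This is not widely validated, so check your ranking against aspartate aminotransferase release.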